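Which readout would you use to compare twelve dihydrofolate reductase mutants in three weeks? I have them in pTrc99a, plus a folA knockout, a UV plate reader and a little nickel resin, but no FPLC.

I would measure NADPH oxidation at 340 nm, since growth can hide large losses in activity. If the constructs are His-tagged, you need no FPLC: batch purify 25 to 50 mL cultures on 50 to 100 µL of resin each, then desalt. Express in the knockout, supplemented as it requires, and use fresh resin per variant to avoid wild-type carryover.

Start at pH 7 and 25 °C with 100 µM NADPH, 50 to 100 µM dihydrofolate, 1 mM DTT and about 5 to 10 nM enzyme, using more for weak mutants. Preincubate with NADPH to avoid a lag, start with fresh dihydrofolate kept dark, and subtract a no-enzyme blank. Convert rates using 12.3 per mM per cm, corrected for path length. Compare specific activities, because the wild-type E. coli Km for dihydrofolate, around 1 µM, is too low to measure well in plates.

If they are untagged, assay cleared lysates against an empty-vector control and normalize to the DHFR band on a gel. Complementation is the better choice if you mainly care about function in cells, but check the genotype, as folA knockouts often also lack thyA and still need thymidine.

Allow a week to establish the wild-type assay, one for the mutants and one for independent repeats.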